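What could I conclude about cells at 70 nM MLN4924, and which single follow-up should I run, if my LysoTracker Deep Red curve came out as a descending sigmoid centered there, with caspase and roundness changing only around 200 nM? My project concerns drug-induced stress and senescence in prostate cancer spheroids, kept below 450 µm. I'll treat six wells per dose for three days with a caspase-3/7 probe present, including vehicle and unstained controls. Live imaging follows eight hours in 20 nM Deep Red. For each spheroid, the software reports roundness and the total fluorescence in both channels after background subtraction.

Total LysoTracker fluorescence depends on both how many cells a spheroid contains and how much dye each holds. Over three days, MLN4924 can arrest proliferation while vehicle spheroids keep growing. A treated spheroid could therefore be smaller, still round and caspase-negative, with a lower total even though its lysosomes are unchanged. Signal per cell could even have risen, as expected in senescence, and been outweighed by the deficit in cell number. Vehicle and unstained controls would look fine throughout, and roundness says nothing about size.

Poor dye penetration is a weaker explanation, given eight hours of staining and diameters below 450 µm, and it would chiefly dim the larger control spheroids. Extensive apoptosis at 70 nM is also unlikely if caspase and shape change only near 200 nM. However, caspase is a total too, so a flat value from fewer cells could conceal a modest increase in death.

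You could conclude that 70 nM gives a half-maximal fall in dye signal per spheroid without overt disintegration. Reduced growth is the likeliest reading, but the curve would establish neither lysosomal loss nor the presence or absence of senescence. Dividing by image area would help only partly, because this drug can enlarge cells and area does not track cell number reliably.

The follow-up I would run is flow cytometry of stained, dissociated spheroids at vehicle, 70 and 200 nM, with counting beads to obtain cells per spheroid alongside LysoTracker per live cell. Fewer cells with unchanged signal would mean the curve reflects growth inhibition. Fewer but brighter cells would indicate an expanded acidic compartment, compatible with senescence though not proof of it. Only dimmer cells would justify interpreting the decline as a loss of lysosomal content or acidity.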